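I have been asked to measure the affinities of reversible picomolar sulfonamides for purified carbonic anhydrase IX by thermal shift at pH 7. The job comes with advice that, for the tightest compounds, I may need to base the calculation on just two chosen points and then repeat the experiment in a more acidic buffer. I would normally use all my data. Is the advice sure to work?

First I should be clear about what my habit would cost. With some of these compounds, Tm rises up to one ligand per protein and then stays level. The standard model expects more stabilization, so feeding it every point returns an affinity that is too weak.

Does the advice work, then? Yes, for the related sulfonamides known to do this with this enzyme. After pH correction, a fit anchored at 1:1 lands within about twofold of the Kd measured under weakened binding. It hasn't been compared with whole-curve fitting, so I can't put a number on the improvement, and each new compound still needs its check.

I'll set up 5–10 µM protein with a twofold ligand series within 0–200 µM, making sure it includes zero, one and 20 equivalents. Every well gets the same solvent content, and the ramp is 1 °C/min. A weaker reversible binder goes on the same plate.

If my compound tracks the model, I fit as I always have. If both compounds level off, I sort out the assay first. If mine alone levels off at one equivalent, I make the depletion model go through the no-ligand Tm and the one-equivalent Tm, omit everything higher, and pencil in that Kd.

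Next I drop to around pH 5 to loosen binding until the model describes the full series. That buffer needs its own no-ligand Tm, since pH also changes protein stability.

For each pH, the sulfonamide anion fraction is 1/(1 + 10^(pKa − pH)), using the ligand's pKa. The protonated zinc-bound water fraction is 1/(1 + 10^(pH − pKa)), using the water's pKa. Observed Kd times both fractions is the intrinsic Kd, which should be the same in either buffer.

If the values conflict or the curve stays flat, I'll mark the estimate unconfirmed and measure it another way. If they are within about twofold, I'll report it.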